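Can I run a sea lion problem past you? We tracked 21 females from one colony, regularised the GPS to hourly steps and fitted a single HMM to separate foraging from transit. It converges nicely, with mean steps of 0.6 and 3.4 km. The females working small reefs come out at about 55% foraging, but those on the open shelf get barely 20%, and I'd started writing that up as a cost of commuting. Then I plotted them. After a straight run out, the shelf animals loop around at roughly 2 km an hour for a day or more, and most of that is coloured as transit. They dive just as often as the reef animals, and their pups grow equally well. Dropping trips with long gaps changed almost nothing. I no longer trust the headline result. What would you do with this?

I'd drop the commuting interpretation for now. Most likely the shelf females search at a broader scale, perhaps for dispersed or mobile prey, and your pooled model has learned that foraging means slow reef searching. With only 0.6 and 3.4 km states available, their 2 km loops get called transit, so broader searching looks like less foraging. The diving and pup growth both support that reading.

First, compare dives during the loops with those on the straight outbound runs, using bottom time and depth as well as frequency. Then fit a pooled model with focused search, broad search and transit, starting near 0.6, 2 and 4 km, with increasingly concentrated turning angles. Fix non-diving hours as a separate known state in both models, since resting mimics search. Try 20 to 30 sets of starting values. In momentuHMM you can add hourly dive count or bottom time as another data stream, though those dives then stop being independent validation. Judge success by whether loops separate from straight runs, since AIC and BIC tend to favour extra states anyway.

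If the middle state is unstable or incoherent on the map, keep two states and let step and turning parameters depend on habitat. Putting habitat only on transition probabilities won't change what foraging looks like. Should neither work, define foraging from dive bouts directly.

Then report each female's focused, broad and total search, since the undercount can vary greatly among animals, and see whether the group difference survives with females as the replicates. Broad search can include slow travel, so call both states putative foraging unless accelerometers or video confirm feeding. A commuting cost may still exist, but test it using travel hours per trip and time away from the pup.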